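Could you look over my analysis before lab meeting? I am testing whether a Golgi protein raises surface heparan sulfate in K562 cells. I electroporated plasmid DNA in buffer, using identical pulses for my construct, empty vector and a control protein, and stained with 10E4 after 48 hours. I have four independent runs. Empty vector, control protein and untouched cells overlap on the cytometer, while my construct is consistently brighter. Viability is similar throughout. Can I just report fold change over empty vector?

Yes, you can. That ratio becomes misleading when the delivery reagent lowers surface heparan sulfate, as PEI does by promoting proteoglycan uptake. A protein that limits the loss can then appear to cause a gain. You electroporated plain DNA, and your empty-vector cells match untouched cells, so your baseline is intact. There is no reason to repeat this with another delivery method.

Apply the same live, single-cell gates to every sample and subtract staining background from each median. Within each run, divide the value for your construct by that for empty vector. Take the four log ratios and calculate their mean and standard error. The 95% confidence interval is the mean plus or minus 3.18 standard errors. Convert the mean and limits back to fold changes, then repeat against the control protein.

Show all four runs on your slide, including the untouched cells. If both intervals lie above one, say that the protein increases surface heparan sulfate staining in K562 cells. How it does so is a question for further experiments.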